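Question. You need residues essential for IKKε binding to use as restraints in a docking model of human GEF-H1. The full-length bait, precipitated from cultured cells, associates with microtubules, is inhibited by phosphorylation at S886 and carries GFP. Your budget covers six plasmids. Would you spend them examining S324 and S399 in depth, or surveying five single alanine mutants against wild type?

Model answer. The survey rests each claim on one alteration. Since one component often supports several processes, the resulting defect can exaggerate the role under study. Deleting the yeast adhesin FLO11 to study smooth colonies, for instance, changes many genes that another equally smooth mutant leaves alone, possibly through feedback.

Here, lost binding would be entered as a contact when it might reflect a protein switched off, forcing the model towards an unsupported interface.

I would therefore study the two serines. S399A abolishes binding indirectly, by increasing inhibitory phosphorylation at S886. I would make wild type, S886A, both candidate mutants and both doubles with S886A, then normalise IKKε and phospho-S886 to precipitated bait. Judging singles against wild type and doubles against S886A, I would reject as a restraint any serine whose double regains binding.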